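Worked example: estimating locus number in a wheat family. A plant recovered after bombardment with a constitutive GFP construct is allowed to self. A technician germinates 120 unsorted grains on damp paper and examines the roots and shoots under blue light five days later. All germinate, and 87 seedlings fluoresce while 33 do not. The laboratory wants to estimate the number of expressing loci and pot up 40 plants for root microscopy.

An embryo and its endosperm normally inherit the same transgenes but can differ in expressing them. This matters when endosperm is used to predict the seedling. In bombarded wheat, that prediction runs roughly a tenth too high and fails entirely for some events, so it requires a paired check of the tissues.

Here the technician scored the seedlings themselves, from unsorted grain. No inference between tissues is involved, and the ordinary analysis applies.

A 3:1 ratio predicts 90 fluorescent and 30 dark plants. Summing (observed − expected)²/expected gives 9/90 + 9/30 = 0.40, well below the rejection threshold of 3.84. The same calculation gives 24.3 for 1:1 and about 92 for 15:1, so both alternatives are rejected.

The family is therefore consistent with one locus expressed in seedlings. That locus may contain several transgene copies, which segregation cannot resolve. The technician can pot up 40 plants with fluorescent roots straight away, and should confirm expression in their offspring if the line is continued.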